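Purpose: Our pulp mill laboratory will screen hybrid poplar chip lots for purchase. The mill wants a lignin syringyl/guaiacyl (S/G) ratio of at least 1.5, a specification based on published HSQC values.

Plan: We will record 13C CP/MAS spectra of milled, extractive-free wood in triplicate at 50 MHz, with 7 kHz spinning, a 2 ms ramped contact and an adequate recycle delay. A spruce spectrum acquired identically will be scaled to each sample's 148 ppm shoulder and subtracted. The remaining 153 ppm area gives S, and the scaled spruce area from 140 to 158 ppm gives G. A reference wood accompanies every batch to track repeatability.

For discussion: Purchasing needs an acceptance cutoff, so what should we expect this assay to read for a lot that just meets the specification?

The mill's 1.5 comes from HSQC, which compares protonated ring carbons, while our assay divides up overlapping signals from oxygen-bearing ring carbons. We can use the same cutoff only if the two methods give the same number for the same wood, and our reference wood tests repeatability alone.

Several possible differences look small. At 50 MHz, spinning at 7 kHz puts sidebands 140 ppm from their parent peaks, so the aromatic sidebands are weak and fall outside our window. Both areas represent mainly two unprotonated carbons per ring, which should respond similarly to a 2 ms ramp. Extraction removes most interfering phenolics, and our recycle delay is adequate.

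The spruce scaling is more troublesome, because it treats the whole 148 ppm shoulder as guaiacyl. Syringyl carbons 3 and 5 appear near 153 ppm when the phenolic oxygen is etherified, but move to about 148 ppm when it is free. Our poplar will contain both forms. We will therefore scale the spruce too high, count some S as G, and subtract too much from the 153 ppm peak. These errors all lower the ratio, and triplicates will simply repeat them.

A lot at 1.5 has 60 S units for every 40 G. If, for illustration, a tenth of its S is counted as G, we read 54 over 46, or about 1.2. If a fifth is, we read 48 over 52, or about 0.9. We do not know that fraction for our chips. HSQC is itself only semiquantitative and can underrepresent condensed guaiacyl units, which would probably widen the gap.

We should therefore expect a borderline lot to read around 1.0, plausibly 0.8 to 1.2, although laboratories report mixed results on whether softwood subtraction underestimates S/G in this way. We are fairly sure of the direction but much less sure of the size, and a cutoff of 1.5 would probably reject good wood. Before giving purchasing a binding number, we should run several poplar lots spanning the specification by both methods, then set the cutoff at the CP/MAS reading that corresponds to an HSQC value of 1.5.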